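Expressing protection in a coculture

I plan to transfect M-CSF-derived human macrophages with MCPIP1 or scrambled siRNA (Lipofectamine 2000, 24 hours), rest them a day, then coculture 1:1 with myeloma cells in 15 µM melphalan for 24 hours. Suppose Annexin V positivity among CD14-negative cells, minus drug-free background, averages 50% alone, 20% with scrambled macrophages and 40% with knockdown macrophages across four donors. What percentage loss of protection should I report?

Starting with the macrophages, transfection could leave you fewer protectors. Your scrambled control shares the lipid exposure and handling, so only death specific to the MCPIP1 siRNA matters. If protection scales roughly with number, about two-thirds would have to disappear to explain your result. That would be conspicuous and is unlikely after a brief, partial knockdown. A viable count when you set up the coculture would confirm the 1:1 ratio.

The myeloma cells can then escape your gate by being engulfed or staying attached to CD14-positive cells. For clearance alone to turn 50% into 20%, three-quarters of the dying cells would have to vanish, and knockdown would also have to cut that to a third. Some clearance is likely, but nothing given points to such a large change in it. Harvesting both floating and adherent cells with counting beads would show that lower positivity means more survivors.

Protection is 50 − 20 = 30 percentage points with scrambled macrophages and 50 − 40 = 10 with knockdown. Report (30 − 10)/30, or about a 67% loss of protection relative to scrambled, as measured by Annexin V. Equivalently, protection falls from 60% to 20% of melphalan-induced apoptosis.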